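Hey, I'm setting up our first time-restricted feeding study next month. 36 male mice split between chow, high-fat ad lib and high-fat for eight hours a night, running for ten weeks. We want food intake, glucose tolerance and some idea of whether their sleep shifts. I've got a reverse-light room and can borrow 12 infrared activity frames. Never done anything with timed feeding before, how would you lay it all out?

I'd run 12 mice per group in three waves, staggered by a week, with four per group in each wave so everyone gets a frame at the same study age. Allow two weeks to adjust to reversed lighting, then randomize by weight. House singly with nesting material for individual intake and activity. Pairs are kinder, but make the cage your experimental unit and need separating for recording.

Set lights-off at 8 am and feed from 9 to 5, weekends included, under dim red light. Swap restricted mice between food and water-only cages, since 60% fat pellets crumble into the bedding, and handle the other groups equally. Weigh mice weekly and replace and weigh food twice weekly, checking restricted mice daily at first.

Record at baseline and weeks four and eight, with two days to settle and three to record. In the frames, remove food and crumbs instead of swapping cages, and exclude handling periods. Report counts as locomotor activity, by light phase and in two-hour bins. Beam scoring can miss the extra sleep of obese mice, and diet may shift sleep without a matching change in activity. For sleep itself, arrange EEG/EMG in a subset of each group, checking that recording doesn't stall weight gain. Video is a fallback for describing rest.

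Test glucose tolerance in week ten, sampling at 0, 15, 30, 60 and 120 minutes after 1 g/kg intraperitoneally, or dose by lean mass if available. Match fasting and clock time by removing everyone's food at 5 pm and testing at 9 am.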